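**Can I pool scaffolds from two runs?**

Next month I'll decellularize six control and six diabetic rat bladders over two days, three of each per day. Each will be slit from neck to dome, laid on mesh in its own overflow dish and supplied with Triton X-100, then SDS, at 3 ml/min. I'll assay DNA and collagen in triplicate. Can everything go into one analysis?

**Best answer**

Most people would worry about confounding by day, but your groups are balanced across days.

Pumped detergent raises another question, which is whether fluid can build up inside the specimen. Whole rat bladders draining through the urethra lose collagen and keep more DNA, probably through stretching and stagnation, so their apex should be cut off. If your groups inflated differently, that could masquerade as an effect of diabetes.

But inflation needs an enclosed space, and a bladder slit from end to end is a sheet. Liquid passes around it and spills out of the dish, so there is no filling to control for.

Analyse the runs together as usual. Average each set of triplicates, count each animal once, and fit group with day as a block. Your dishes and dissection can stay as planned.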